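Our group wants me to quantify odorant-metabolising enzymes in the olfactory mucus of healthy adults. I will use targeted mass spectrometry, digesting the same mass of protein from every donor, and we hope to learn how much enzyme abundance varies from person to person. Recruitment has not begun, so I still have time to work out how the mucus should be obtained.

Most people would reach for a precisely placed cleft sponge. Yet for the gland protein LCN15, head-down lavage is roughly tenfold richer per unit protein in young adults with normal smell. My enzymes might behave differently, so I will check in three or four donors. I will first lavage one nostril, forehead on the floor, using 1 mL of 37 °C saline for a minute, then sponge the other cleft for 10 minutes. I will compare enzyme per microgram within my calibration range. If either method wins severalfold in most donors, I will take it. Failing that, I will use the easier one throughout.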